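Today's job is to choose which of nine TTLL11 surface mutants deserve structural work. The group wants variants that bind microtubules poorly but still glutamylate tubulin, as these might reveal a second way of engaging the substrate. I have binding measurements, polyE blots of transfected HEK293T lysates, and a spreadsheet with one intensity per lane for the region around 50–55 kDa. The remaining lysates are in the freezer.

Each spreadsheet value arises from polyE binding to every glutamate chain in that region, whatever protein carries it. In these cells, TTLL11 modifies an unidentified protein lying between α- and β-tubulin, and keeps doing so when microtubule binding is impaired. That could create exactly the phenotype I am meant to select. If this band supplies a fraction f of wild-type signal and stays constant, true activity r reads as f + (1 − f)r. Subtracting empty vector cannot help, because TTLL11 makes the extra signal.

I therefore need new measurements before I shortlist anything.

1. I will run the mutants beside wild type, empty vector, inactive E441G and binding-defective I594W, at a load shown to be linear by diluting wild type.
2. I will cast a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS that separates tubulins, such as Sigma L5750. I will start at 150 V for 80 minutes in 50 mM Tris, 384 mM glycine and 0.1% SDS.
3. Alongside polyE, I will locate α and β with their own antibodies. The first band below α could be the unknown protein.
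4. I will box all three bands separately, rerunning longer or with less protein if they overlap.
5. I will calculate R as β polyE over total tubulin, since the mostly tyrosinated α is a poor substrate. At comparable enzyme expression, activity is (R_mutant − R_empty)/(R_wild-type − R_empty). The middle band gets its own column.

The evidence for this band is only qualitative, so I will check that I594W retains it while losing tubulin signal. If I594W resembles wild type, I will revisit my assignments. Only weak binders that retain true β signal make the shortlist, and I will confirm them with purified enzyme and microtubules.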